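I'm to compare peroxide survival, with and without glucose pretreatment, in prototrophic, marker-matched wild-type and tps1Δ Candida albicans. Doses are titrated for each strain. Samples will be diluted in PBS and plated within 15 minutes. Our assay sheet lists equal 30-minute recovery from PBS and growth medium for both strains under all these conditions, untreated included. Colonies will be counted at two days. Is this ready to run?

Most people would ask whether uridine auxotrophy might disturb trehalose synthesis, but these strains are prototrophs.

What catches my eye is that live cells change surroundings just before being scored, so handling could pass for physiology. Lactate-grown tps1Δ cells can die in PBS, apparently of hypoosmotic shock, and normalising fails if treatment changes the fraction lost. That requires a loss in the buffer, though. Our sheet shows none for any strain or treatment I'll use, over twice my handling time.

The plan is ready. I'll make the usual tenfold PBS dilutions, 100 µl into 900 µl, and plate as scheduled. Then I'll divide each stressed count by its unstressed partner, and compare survival with and without glucose at the same dose within each strain.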